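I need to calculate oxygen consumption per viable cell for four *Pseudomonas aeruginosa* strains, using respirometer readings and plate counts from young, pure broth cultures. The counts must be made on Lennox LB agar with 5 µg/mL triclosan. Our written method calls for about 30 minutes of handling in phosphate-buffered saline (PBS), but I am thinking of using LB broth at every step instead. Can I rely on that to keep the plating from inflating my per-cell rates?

Each rate comes from dividing oxygen uptake by a cell number, and that number comes from the cells that manage to form colonies after handling. Any that fail to appear still contributed to the oxygen reading.

With the written method, PBS handling and triclosan together would remove about a quarter to four-fifths of the count, despite the species' resistance. My rates would be about 1.3 to 5 times too high. Since the loss differs among strains, I could mistake it for a metabolic difference.

So is LB the answer here? Yes. For pure cultures like mine, using it throughout prevents this loss, even though the mechanism is unknown. I couldn't make that promise for mixed samples.

Throughout has to mean resuspension, density adjustment and every 1:10 dilution. I also have to plate promptly, since growth in LB would raise the counts and push my rates down. If a sample ends up in PBS, its count belongs on triclosan-free Vogel–Bonner minimal agar. I will fill the dilution tubes with LB beforehand, keep the triclosan plates and calculate the rates from those counts.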